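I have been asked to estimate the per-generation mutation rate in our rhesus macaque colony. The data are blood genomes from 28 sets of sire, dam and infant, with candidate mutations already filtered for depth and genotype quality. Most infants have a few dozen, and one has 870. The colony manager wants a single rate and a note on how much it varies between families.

That infant would dominate my average, so I need its calls mapped by position before I calculate anything. I am treating parental blood as a stand-in for germline. If most of a parent's blood cells share a deletion, alleles inherited from the missing segment will be scored as mutations, even at acceptable depth.

I'll look for one dense block of calls, then see whether the sire or dam is unusually homozygous there compared with the other adults. If so, I'll drop that block from both the infant's count and its callable genome.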